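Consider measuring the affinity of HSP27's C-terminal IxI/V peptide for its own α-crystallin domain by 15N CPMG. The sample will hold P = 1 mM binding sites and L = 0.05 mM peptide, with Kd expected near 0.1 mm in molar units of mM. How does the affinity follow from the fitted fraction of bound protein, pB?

Free sites number P(1 − pB), free peptide is L − PpB, and complex is PpB. Mass action gives

Kd = (1 − pB)(L − PpB)/pB.

Here pB should be about 0.045, and halving it raises Kd roughly tenfold. Equal-R2 fits overshoot by that much for this particular domain despite correct shifts, probably because exchange within the complex raises bound R2 and depresses fitted pB.

Therefore measure Kd by titration too. If it disagrees and peaks remain weak near saturation, verify P and L, solve the equation for pB with the titration Kd, and hold that value while fitting bound R2.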